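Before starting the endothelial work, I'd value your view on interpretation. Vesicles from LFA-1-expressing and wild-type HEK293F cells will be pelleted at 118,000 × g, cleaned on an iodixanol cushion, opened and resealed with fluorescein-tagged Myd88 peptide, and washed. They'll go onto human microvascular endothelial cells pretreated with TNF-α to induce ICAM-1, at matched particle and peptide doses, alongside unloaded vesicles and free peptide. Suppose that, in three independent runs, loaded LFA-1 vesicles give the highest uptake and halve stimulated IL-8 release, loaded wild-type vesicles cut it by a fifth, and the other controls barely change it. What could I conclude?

You could conclude that LFA-1 improves vesicle delivery of the peptide to activated endothelial cells and strengthens its suppression of IL-8, from about 20% to 50% at the same dose.

My first thought is whether opening and resealing might strip or inactivate the integrin. But LFA-1 spans the membrane, so it should stay with the bilayer, and any damage would make those vesicles behave more like wild-type ones. Yours have been through loading and still give the best uptake and inhibition, so enough evidently remains functional. Partial damage would only mean that you were underestimating the benefit.

The controls fit, too. Unloaded vesicles do little, so the effect needs the cargo, and free peptide does little, so the cargo needs a carrier. The smaller wild-type effect is what I'd expect from ordinary untargeted uptake. Matched doses rule out simply having added more peptide, and the IL-8 response suggests that some reaches the cytosol in active form. Binding to the induced ICAM-1 is the natural explanation, and I'd go ahead as planned.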